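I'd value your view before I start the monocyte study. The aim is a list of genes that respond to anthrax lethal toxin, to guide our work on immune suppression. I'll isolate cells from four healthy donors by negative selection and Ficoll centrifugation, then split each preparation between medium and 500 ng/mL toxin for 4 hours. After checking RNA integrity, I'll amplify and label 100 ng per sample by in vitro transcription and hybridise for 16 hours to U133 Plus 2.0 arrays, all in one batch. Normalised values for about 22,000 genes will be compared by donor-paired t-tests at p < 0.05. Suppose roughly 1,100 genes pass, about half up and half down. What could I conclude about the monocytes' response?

I'll follow the message from cell to list. Isolation can activate monocytes, and cells that stick or die may be left behind at harvest. Both arms share the isolation, though, and four hours of toxin is unlikely to kill many human monocytes. Amplification then favours 3′ ends and loses some transcripts, while hybridisation can send signal to related probes. Could that invent twofold changes? It would have to treat the paired samples very differently, and with intact RNA, equal input and one batch, these biases should largely cancel.

The last step turns intensities into p-values, and here I hit trouble. If the toxin did nothing, testing 22,000 genes at 0.05 would pass about 1,100, half up and half down. That is exactly your result, so the estimated false discovery rate is near 100%.

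I would conclude that this list does not demonstrate a response. It doesn't exclude one either, since four donors give little power and real changes could be buried in it. I'd reanalyse with a paired, moderated test and false discovery rate control, then check any survivors by qPCR in new donors. I'd also confirm toxin activity by MEK cleavage and consider adding an LPS challenge, because blocked MAP kinase signalling should show more clearly in stimulated cells.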